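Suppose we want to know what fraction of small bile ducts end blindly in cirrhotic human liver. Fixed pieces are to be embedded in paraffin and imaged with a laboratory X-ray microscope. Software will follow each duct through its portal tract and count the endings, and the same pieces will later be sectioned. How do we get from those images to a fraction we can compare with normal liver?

The fraction is blind endings divided by all duct ends assessed, excluding those cut by the specimen's edge. A trace stops either where a duct ends or where its boundary disappears into noise. Poor contrast therefore creates false endings, and unoptimized paraffin scans show only coarse liver anatomy.

It follows that visibility must be verified first, especially as labs differ in what they achieve. Scan a thin wax core for hours to days with drift correction and phase retrieval, an approach capable of resolving nuclei. Check apparent endings against serial stained sections.

If ducts vanish prematurely, take adjacent fixed tissue through acidification, washing, graded ethanol, snap-freezing and 24 hours of lyophilization. Scanned dry and unstained, liver displays triads, sinusoids and some nuclei, and remains good for histology. Measure it before and after, since scant data put the remaining volume near 30%.

Why does more appear? Possibly air provides a more distinct background than wax, although the improvement is unquantified and may partly reflect weak paraffin technique.

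Count in paraffin if sections confirm its endings. Otherwise, count in dried tissue only once it passes that same check.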